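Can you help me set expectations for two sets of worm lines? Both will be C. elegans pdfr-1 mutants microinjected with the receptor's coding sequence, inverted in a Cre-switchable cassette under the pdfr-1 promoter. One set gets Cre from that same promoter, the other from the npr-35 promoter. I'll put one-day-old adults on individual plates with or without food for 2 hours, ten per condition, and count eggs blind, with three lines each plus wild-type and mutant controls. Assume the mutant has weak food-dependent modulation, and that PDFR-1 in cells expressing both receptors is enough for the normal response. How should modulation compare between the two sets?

It helps to follow what happens in an individual neuron. In your first set, a cell that activates the pdfr-1 promoter makes Cre, flips the cassette and produces receptor. In the second, it must have expressed Cre from the npr-35 promoter and must also use the pdfr-1 promoter, which restricts receptor to the overlap. There are days of development for this to happen, so receptor should be in place by adulthood. Both sets therefore restore it in the cells you assume are sufficient.

One concern is that the inverted cassette could make receptor without Cre, perhaps through read-through from neighbouring sequences in the injected array. To rescue on its own, that leak would have to supply enough functional receptor in the relevant neurons across independent lines. This is unlikely with a backwards coding sequence, and it would not change the predicted similarity. A cassette-only line would be the direct check when you come to attribute rescue to those cells.

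The worm also experiences being picked, which briefly disturbs egg laying, and it arrives carrying eggs made while fed. However, the disturbance lasts minutes within a two-hour assay, and release of those stored eggs is itself regulated by food. Provided you transfer without a smear of bacteria, the animal spends most of the assay sensing the intended condition, before prolonged starvation dominates its behaviour.

I would expect both sets to show similar, approximately wild-type modulation, laying many more eggs on food than off it, while the mutant shows a smaller difference. Array dosage and mosaicism may leave individual lines somewhat short of full rescue, but the narrower npr-35 targeting should not be systematically worse. That outcome would support sufficiency of the overlapping cells without showing that they are necessary.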